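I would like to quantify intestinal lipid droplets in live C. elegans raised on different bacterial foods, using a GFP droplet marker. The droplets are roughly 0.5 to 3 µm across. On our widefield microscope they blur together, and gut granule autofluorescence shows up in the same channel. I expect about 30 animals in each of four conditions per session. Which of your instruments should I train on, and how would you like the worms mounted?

Train on a spinning disk confocal if one is available. It removes the out-of-focus light that merges your droplets and is fast enough for 120 animals a session. Start with a 60x water or silicone objective (oil works near the coverslip), 488 nm excitation, pixels of about 100 nm and z-steps of 0.3 µm. Sizes near 0.5 µm will be approximate.

Sectioning alone won't remove the gut granules. Use a narrow GFP filter, around 500 to 530 nm, and add a 405 nm excited blue channel, acquired second, to identify and mask them. Bring worms without the marker to check this, ideally from each diet, since food can alter autofluorescence. If your GFP is too weak to separate, a point scanner with spectral unmixing is better, though slower.

Mount 10 to 15 animals on a fresh 2 to 3% agarose pad in about 5 µl of 5 to 10 mM levamisole in M9, under a No. 1.5 coverslip. Let them crawl on bare agar briefly first to shed bacteria. Make each slide just before use and finish it within about 30 minutes. To avoid anaesthetic, use 10% agarose pads with 0.1 µm polystyrene beads.

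Use synchronised animals and always image the same region, such as the first two intestinal rings. Set the exposure on your brightest condition, keep it fixed, and alternate diets between slides. Allow about four hours for a full session, and treat the animal as your unit of measurement, with repeats on three separate days.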